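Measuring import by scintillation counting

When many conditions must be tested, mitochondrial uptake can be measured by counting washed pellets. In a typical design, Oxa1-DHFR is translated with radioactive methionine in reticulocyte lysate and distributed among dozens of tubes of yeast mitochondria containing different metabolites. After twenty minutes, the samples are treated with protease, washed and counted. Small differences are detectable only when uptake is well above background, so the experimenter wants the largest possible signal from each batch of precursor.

Dispense the precursor in its original, undiluted lysate, directly into tubes that already contain warm, energised mitochondria. Mix each tube as the addition is made.

It may seem more efficient to prepare a stock by ammonium sulfate precipitation and solubilisation in 8 M urea, since an unfolded passenger should cross the membranes more readily. For the strong Oxa1 presequence, however, this can reduce uptake. The lysate provides the co-chaperone TOMM34, which guards against aggregation and assists delivery, and denaturation is thought to remove it. A prediluted dispensing stock is also unsuitable, because the fusion aggregates quickly in warm buffer. Aggregates are especially troublesome here, as they can sediment with mitochondria and be counted.

Few fusions have been examined, and presequence length alone does not predict the response. Before a large series, therefore, assay one translation with and without denaturation. Subtract the protease-resistant counts obtained without membrane potential, and confirm on a gel that the remainder represents mature protein. Adopt urea only for a substrate whose net counts it increases.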